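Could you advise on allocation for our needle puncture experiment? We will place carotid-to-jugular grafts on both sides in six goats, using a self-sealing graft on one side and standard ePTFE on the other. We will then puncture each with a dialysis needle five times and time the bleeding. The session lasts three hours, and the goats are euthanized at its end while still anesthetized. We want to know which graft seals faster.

Go ahead with both sides. Randomize side and puncture order, average the bleeding times for each graft, and analyze the six paired differences.

Sparing one jugular matters when goats live on for weeks, because tissue growth at both venous junctions can choke the head's outflow and swell the brain. Not every lab sees this, so check with serial vein imaging if you later add a survival phase. Your experiment ends after three hours, long before that tissue could grow, and pairing gives you a sharper comparison with fewer animals.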